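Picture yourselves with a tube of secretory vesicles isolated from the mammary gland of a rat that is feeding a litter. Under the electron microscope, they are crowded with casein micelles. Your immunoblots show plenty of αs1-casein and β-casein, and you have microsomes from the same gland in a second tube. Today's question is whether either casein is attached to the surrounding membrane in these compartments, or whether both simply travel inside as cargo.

Most of you would reach for carbonate at pH 11.2. With these organelles, it leaves a little of the contents behind, even if you add saponin, DTT and molar KCl. Some of that floats with the membranes, and you would wrongly call β-casein bound. Surviving aggregates or trapping might explain this, though neither is proven.

What matters most is taking the micelles apart while you open the membrane. So make up 25 mM HEPES-KOH at pH 7.4 with 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% Tween 20 and 0.1% saponin. Resist adding extra Tween, because at 1% you start losing bound αs1-casein.

Keep everything at 4°C with protease inhibitors. Take 100 µg of organelle protein, dilute it five- to tenfold in your buffer to 250 µl, and wait half an hour. Spin for an hour at 110,000 g and set the supernatant aside. Give the pellet a 15-minute wash in 10 mM HEPES at pH 7.4, and spin it down again.

Now take it up in 0.5 ml of 25 mM HEPES-KOH at pH 7.4, 150 mM NaCl and 2 mM EDTA. These membranes rise poorly in ordinary 5–40% gradients, so add 1.5 ml of 80% sucrose in that buffer, giving 60%. Layer on 2 ml of 40% and 0.5 ml of 10%. After 15 hours at 35,000 g, draw off 1 ml fractions from the top. Your membranes are in the first three.

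Blot every fraction, the pellet and the supernatant next to an unpermeabilised sample. You should see calnexin and some αs1-casein floating, and no β-casein in the gradient. Our confidence rests on qualitative rat blots, so always probe for soluble protein disulfide isomerase. If it lingers, your extraction is incomplete. Finally, remember that a retained casein may be held through another protein, and a released one may still bind weakly in life.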